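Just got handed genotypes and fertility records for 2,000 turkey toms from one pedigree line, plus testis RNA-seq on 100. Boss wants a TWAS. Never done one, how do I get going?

Start with an ordinary GWAS, then train expression predictors in the 100 RNA-seq birds and test predicted expression against fertility in all 2,000. Since you have individual genotypes, you can do this directly in a mixed model, which matters because family structure in a pedigree line readily produces false hits.

First confirm that the RNA-seq birds are genotyped, sexually mature and from the same line, and use variants in the reads to catch sample swaps. Put everything on one assembly with matching alleles, filtering at about 95% call rate and 5% minor allele frequency for model training. Build one phenotype per tom, adjusted for age, flock, hen group and insemination week, and weight by eggs set if that varies much. Run the GWAS in GEMMA or GCTA with a genomic relationship matrix, and inspect the QQ plot. Additive tests can miss recessive fertility loci, so also scan with genotypes coded 0/0/1 and 1/0/0 wherever the tested homozygotes exceed about 0.5%.

Quantify expression with Salmon, keep genes with at least six reads in 20% of birds, normalize with TMM and inverse-normal transform. Adjust for batch, age, about three genotype PCs and 10 to 15 expression factors. Look at the expression PCA early, since a few regressed testes can dominate it.

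For each gene, fit an elastic net in glmnet with alpha 0.5, using SNPs within 1 Mb. Use nested cross-validation with sire families held out together, because siblings inflate accuracy. Keep models with a prediction correlation above 0.1 and p below 0.05. Expect only a minority of genes to pass with 100 birds. Apply those weights to all toms, test each gene with the same relationship matrix, and use 0.05 divided by the number tested as your threshold.

That test is additive too. If a peak is stronger recessively, keep each variant's better recessive coding, reverse the effect's sign for 1/0/0, and give those statistics to coloc.abf and to S-PrediXcan with the same weights. The gene P values are approximate, so check for inflation away from the peaks and require a colocalization probability (H4) above 0.8.

Long haplotypes will make neighbouring genes light up together, so follow hits with coloc and conditional analysis, and tell your boss to expect a shortlist of candidates. FUSION is a good alternative if you prefer a packaged pipeline, provided you use your own weights and LD. If few genes are predictable, fall back on GWAS peaks, coding annotation and testis expression. Get one chromosome working from end to end before launching the rest.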